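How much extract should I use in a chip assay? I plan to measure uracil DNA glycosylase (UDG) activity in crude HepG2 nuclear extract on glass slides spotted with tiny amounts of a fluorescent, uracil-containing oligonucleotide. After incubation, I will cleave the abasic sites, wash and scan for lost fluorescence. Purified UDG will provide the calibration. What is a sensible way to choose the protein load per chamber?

Most people would check the calibration and then add extract until they saw a strong response. With HepG2 extract on immobilized DNA, that backfires. In coated wells, cleavage is weak and erratic up to about 0.5 µg and declines beyond that, because something in the extract blocks the reaction. Purified UDG behaves normally throughout. If the culprits are nuclear proteins covering the uracil, giving them other DNA to bind should free your spots.

Put herring sperm DNA at 1 µg/ml in both extracts and calibrators from your first slide. That dose greatly increases measured extract activity in wells and does not inhibit the purified enzyme. Simply diluting the extract leaves too little activity to detect reliably.

Your chambers hold a different amount of substrate, so the useful loads may differ too. Run a series from below 0.5 µg to your maximum, with and without the added DNA, including calibrators and uracil-free spots. Once you see higher uracil-specific cleavage with an unchanged calibration, keep herring sperm DNA in every chamber and use a load in the middle of the proportional range.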